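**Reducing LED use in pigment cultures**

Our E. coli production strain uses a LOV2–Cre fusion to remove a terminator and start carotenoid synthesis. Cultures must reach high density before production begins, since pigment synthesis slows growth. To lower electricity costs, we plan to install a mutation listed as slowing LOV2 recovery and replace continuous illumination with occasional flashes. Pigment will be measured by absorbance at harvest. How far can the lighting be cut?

1. Construct several slow variants. In yeast LOV2–Cre, mutations that slow or speed recovery often cause substantial activity without light. Outcomes differ among labs, so verify the behavior in our bacteria.

2. Grow each alongside the parent, flashed and foil-wrapped, at the same temperature for the entire seed and production time. Early excision is inherited and would start pigment synthesis during growth.

3. Record pigment and the recombined fraction in wrapped cultures separately. Remove variants that switch prematurely or ignore the flashes. Harvest color alone cannot show whether light triggered production.

4. Test the remainder and the parent with 10- and 60-second cycles, lit for 10–50% of the time. A useful slow variant should keep more of its yield as light becomes sparse.

5. Calculate savings from the cheapest schedule that meets the yield target. Listed recovery times come from isolated LOV2 and need not describe how long Cre stays active.

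6. Change strains only for a variant with low background that saves light. Otherwise, run the parent on its cheapest adequate schedule.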